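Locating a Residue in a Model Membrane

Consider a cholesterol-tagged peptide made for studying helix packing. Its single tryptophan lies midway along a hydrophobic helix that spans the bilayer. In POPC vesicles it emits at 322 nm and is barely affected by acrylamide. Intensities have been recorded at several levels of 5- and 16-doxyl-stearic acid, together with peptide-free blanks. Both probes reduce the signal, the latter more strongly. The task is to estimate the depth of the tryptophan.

Comparing the two probes is appropriate for this sample. That comparison can mislead when a lipid tag holds an otherwise soluble peptide at the membrane surface. The mobile 16-doxyl group can probably rise to meet an exposed tryptophan, and the warning sign is quenching by that probe with none by 5-doxyl. Here the tryptophan belongs to a membrane-spanning helix, and both probes reach it. Its blue emission and protection from acrylamide agree with insertion, so the ordinary procedure applies.

1. Subtract the matching blank from each reading. Correct for dilution and for any appreciable light absorption by the additions.

2. Express each probe level as a mole fraction in the membrane. The two series must be compared at the same lipid and peptide concentrations and at equal probe incorporation. This matters most, because unequal loading would be mistaken for a difference in proximity.

3. Divide the intensity without probe, I₀, by the intensity at each probe level, I. Plot this ratio against the mole fraction, [Q].

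4. Fit the initial linear region of each plot to I₀/I = 1 + Ksv[Q]. The slope, Ksv, is the apparent quenching constant. Use independently prepared samples to establish that the difference between slopes exceeds the scatter.

5. Assign the residue to the region sampled by the stronger quencher. The 5-doxyl group reports mainly on the upper acyl chains, whereas the 16-doxyl group reports mainly on the bilayer interior.

Since 16-doxyl is the stronger of two effective quenchers, this tryptophan is assigned to the hydrocarbon core, toward the center of the bilayer. That is also where its position in the helix would put it. Report the location as a region, because both the labels and the side chain move over a range of depths.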